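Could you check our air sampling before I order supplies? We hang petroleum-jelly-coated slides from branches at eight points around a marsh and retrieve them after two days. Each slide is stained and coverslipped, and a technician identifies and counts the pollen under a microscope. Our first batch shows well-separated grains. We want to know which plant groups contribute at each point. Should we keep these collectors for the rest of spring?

Yes, keep them. Sticky surfaces become a concern when the catch goes into DNA extraction and PCR, as in airborne vertebrate surveys, where dry cotton extracted with DNeasy Blood & Tissue is the better starting point. Your grains are identified by eye, so there is no molecular step to disturb, and the jelly usefully holds them in place.

Apply a thin, even coat, and keep height and exposure constant. Count the same area on every slide, include an unexposed blank, and report each pollen type as grains per square centimetre per day.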